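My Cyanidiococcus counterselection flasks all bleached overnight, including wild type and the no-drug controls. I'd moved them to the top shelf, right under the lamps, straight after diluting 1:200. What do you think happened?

Most likely they got too much light. At 1:200 the cells lose nearly all their self-shading, and moving them under the lamps at the same moment can bleach them overnight. Since the no-drug controls died too, this run tells you nothing about the counterselection.

Heat is the next suspect, because top shelves can run well above the set point. Leave a flask of water there for a few hours and measure it. Around 40 to 42 °C is fine, but near 50 °C or above I'd worry. The other possibility is the dilution medium, so check that it is around pH 2 to 2.5, especially if it was a new batch.

Restart from the parent cultures on the old shelf, diluting only 1:10 to 1:20, or to an OD750 of about 0.1 to 0.2. Give them roughly 20 to 30 µmol photons per square metre per second for two or three days, then return to your usual light. A layer or two of paper makes a handy shade.

Alongside, put wild type at 1:200 in the same medium on each shelf. Bleaching only on top points to light or heat, while bleaching on both points to medium or dilution. If the bleached flasks are irreplaceable, wash out the drug and leave them in dim light for two or three weeks, as survivors may regrow.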